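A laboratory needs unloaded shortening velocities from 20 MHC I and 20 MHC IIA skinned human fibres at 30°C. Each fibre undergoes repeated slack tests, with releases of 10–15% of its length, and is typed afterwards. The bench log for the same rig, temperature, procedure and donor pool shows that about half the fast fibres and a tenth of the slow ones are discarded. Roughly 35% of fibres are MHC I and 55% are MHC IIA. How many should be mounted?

Take the exclusion fractions straight from the bench log, because it describes the procedure that will be used.

A mounted fibre yields a result for a given type only if it belongs to that type, with probability p, and then passes, with probability 1 − e. Mounting N fibres therefore yields Np(1 − e) results on average. Setting this equal to the target n gives N = n/[p(1 − e)].

This calculation misleads when e is borrowed from a different protocol. Fast fibres with glutaraldehyde-fixed ends, a first activation at 15°C and only tiny length changes can withstand about three minutes of activation at 37°C, with roughly 5% excluded. Assuming heavy losses under those conditions wastes tissue.

Here, however, the releases are large and the losses were recorded under matching conditions. Nothing has been extrapolated, and ordinary oversampling is right.

Fast fibres require 20/(0.55 × 0.50), or 73 mounts. Slow fibres require 20/(0.35 × 0.90), or 64. Both come from the same pool, so plan on about 73 and update the tally as the gels come back.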